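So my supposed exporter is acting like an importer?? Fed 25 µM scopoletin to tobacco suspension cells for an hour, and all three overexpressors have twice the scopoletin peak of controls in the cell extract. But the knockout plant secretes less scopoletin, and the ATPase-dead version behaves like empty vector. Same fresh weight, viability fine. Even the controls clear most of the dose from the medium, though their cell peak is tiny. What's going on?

My best bet is that it is still an exporter, and your cell peak is misleading you. Tobacco cells rapidly glucosylate scopoletin to scopolin and store it in the vacuole, which would explain why controls clear the medium yet contain little free compound. An exporter can deplete that large stored pool while the small free pool rises, so scopoletin alone can't give you the direction. Why it rises is uncertain. Transporter on internal membranes may deliver scopolin to a compartment that hydrolyzes it. Medium carried over with the cells, or scopoletin bound to their walls, could also double a tiny peak.

Quantify scopolin in your existing extracts, or compare them before and after complete beta-glucosidase digestion. Then sample cells and medium at 0, 5, 15, 30 and 60 minutes, with rapid filtration and cold washes, including unfed cells for background. Sum scopoletin plus scopolin in moles for each fraction, and check recovery against the dose. Export predicts a lower total in the cells and more in the medium. Import predicts the opposite. Quench straight into methanol, since scopolin hydrolysis during thawing can inflate the free peak.

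If scopolin doesn't account for the missing dose, suspect oxidation by cell wall peroxidases. Check for loss in cell-free spent medium, and try washed cells in fresh buffer with catalase.

If total accumulation really is higher, check localization, because an overexpressed pump on internal membranes could sequester substrate, and would also need its ATPase. Lower expressing lines may fix that. The fallback is ATP-dependent uptake into inside-out plasma membrane vesicles, which tests export without the metabolism and, unlike whole cells, can show whether scopoletin or scopolin is pumped.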